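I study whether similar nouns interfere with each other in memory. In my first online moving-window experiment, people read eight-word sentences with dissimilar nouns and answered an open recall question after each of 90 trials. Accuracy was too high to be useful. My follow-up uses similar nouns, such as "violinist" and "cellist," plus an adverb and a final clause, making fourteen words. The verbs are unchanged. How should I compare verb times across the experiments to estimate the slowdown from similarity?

Your dissimilar nouns appear in eight-word sentences, and your similar nouns appear in fourteen-word sentences. That difference alone could make the same verbs roughly 25% faster in the follow-up, hiding or reversing an interference cost. Putting most new words after the verb does not protect it, and harder recall need not make readers slow down.

First, and above all, write fourteen-word versions of both noun conditions and run them together. Retire the first experiment as a baseline.

Second, to measure the contribution of length, add eight-word versions of both conditions by random assignment, preferably also within readers. The mask may prompt people to budget less time per word when it shows many words ahead. That account is untested, and a display concealing length would test it.

Third, estimate length's effect on the words common to both versions using log(RT) ~ length * trial + (1 | participant) + (1 | item). Include similarity and the random slopes your data support. Use standardized trial, with short = −0.5 and long = +0.5. Convert the length coefficient b to percent with 100 × (exp(b) − 1). Do not residualize within participants, because that erases differences between groups.

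Fourth, repeat the fit after dropping the old last word and the word following the adverb, to see whether wrap-up or spillover explains the result.

Fifth, before attributing fast responses to boredom, fit correct ~ length * trial + (1 | participant) + (1 | item) as a logistic model. If people accelerate, rising accuracy points to learning and falling accuracy to disengagement.

Sixth, keep 90 trials, the same fillers and the same question mix throughout, since readers adapt modestly to what gets probed.

Treat 25% as a starting guess based on incidental evidence. It may not extend to lists mixing lengths or to clauses that complicate parsing.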